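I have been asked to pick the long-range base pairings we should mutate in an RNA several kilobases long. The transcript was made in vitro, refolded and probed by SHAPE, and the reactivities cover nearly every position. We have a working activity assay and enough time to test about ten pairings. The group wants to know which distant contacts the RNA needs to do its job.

Most people would fold with SHAPE restraints and choose helices with unreactive strands. But those restraints describe the dominant refolded conformation. A contact that forms briefly or needs a protein could be open in our tube, and the usual parameters penalize pairing above a reactivity of about 0.36. Sampling more structures or nudging the parameters may never bring it back.

So I will fold the whole sequence twice, with and without SHAPE, setting no distance limit and sampling suboptimal structures each time. I will label long-range helices shared, SHAPE-only or thermodynamics-only, then rank by pairing probability within each class, since averaging would bury the unique ones. Four, three and three tests seems sensible, although that split is untested. Above all, I must not demote a thermodynamics-only helix for having a reactive strand or a local partner.

I don't know how many will be false, so compensatory mutations will decide. With activities as fractions of wild type, I want the double mutant clearly above both singles and their product.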